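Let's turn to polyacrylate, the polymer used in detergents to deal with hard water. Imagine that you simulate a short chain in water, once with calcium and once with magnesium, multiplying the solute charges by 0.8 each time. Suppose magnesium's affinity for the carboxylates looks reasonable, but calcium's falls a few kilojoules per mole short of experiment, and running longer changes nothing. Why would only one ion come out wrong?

A common scaling factor needn't suit both ions. In one model of aqueous acetate, 0.8 underbinds calcium alone, handing magnesium an unearned lead of roughly 3 kJ/mol. Why calcium needs more is unsettled. Perhaps it keeps more charge beside oxygen, or perhaps a higher factor masks errors in ion size or in what counts as bound.

Your polymer may share that bias. To find out, test both ions against experimental acetate affinities using your own settings. If calcium falls short there too, try 0.85 for its system and recheck before ranking them.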